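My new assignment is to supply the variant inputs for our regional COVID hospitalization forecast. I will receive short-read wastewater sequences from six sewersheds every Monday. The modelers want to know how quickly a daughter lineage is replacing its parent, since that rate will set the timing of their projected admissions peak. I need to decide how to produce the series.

Above all, I must fit haplotypes with WEPP before totaling anything by lineage. It will select genomes from a complete, current mutation-annotated tree, prune the rare ones and refit. One root barcode per lineage misallocates abundance between relatives even at good depth, and can show only the daughter while the parent remains common. The forecast would then treat an ongoing replacement as finished. With short reads, barcodes carry roughly five times the abundance error. I'll refresh the tree each Monday and send the modelers WEPP's lineage sums.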